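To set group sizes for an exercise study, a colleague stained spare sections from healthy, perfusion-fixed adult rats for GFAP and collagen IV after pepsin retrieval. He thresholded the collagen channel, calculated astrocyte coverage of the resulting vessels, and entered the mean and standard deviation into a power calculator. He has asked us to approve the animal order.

Hold the order, because that baseline is probably low. Even in healthy rats after pepsin, collagen IV staining often misses the segments most wrapped in GFAP, so his mask excludes them. The error's size is unknown. He should pilot an independent vessel label, such as a cold-perfused fluorescent dextran–acrylamide cast, checking that it is unbroken and preserves GFAP relative to ordinary fixation. Mouse evidence, though limited, warns of incomplete labeling with tomato lectin and reduced GFAP area with fluorescent gelatin. He can then recalculate power using GFAP-contacted surface divided by all independently labeled surface.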